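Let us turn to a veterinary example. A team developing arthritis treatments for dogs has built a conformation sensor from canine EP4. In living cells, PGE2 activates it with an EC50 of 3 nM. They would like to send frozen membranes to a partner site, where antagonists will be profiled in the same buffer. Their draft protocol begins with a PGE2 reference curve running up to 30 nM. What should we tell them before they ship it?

A quick curve normalized to that top dose could label a quarter of the true response as 100%, and so give an EC50 that is far too low. Prostanoid receptors often lose affinity when the cell is broken. You might think a sensor without amplification would be immune, but binding itself changes. Nobody knows why, and keeping the buffer constant does not stop it.

So here is the number to remember. In membranes, plan for roughly 10 to 30 times the cellular EC50, which here means 30 to 90 nM. For a sensor in permeabilized cells, plan for five to ten times.

Lay out eight half-log concentrations from about 1 nM to 3 µM, provided everything dissolves. That covers both a large shift and no shift. If you can spare a sample, first give it 30 nM and then a saturating dose. Call the ratio of those responses f. With a Hill slope of one, the EC50 is 30 nM × (1 − f)/f. A half gives 30 nM, and a quarter gives 90 nM. Recentre your series there.

Next, run living cells alongside, and see both curves level off before you normalize. Look at raw baselines and amplitudes too. A sensor that is already active in fragments may barely respond, however much you add.

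To find out whether affinity really changed, compare exponential washout rates or antagonist Schild plots. Antagonists can bind more weakly as well, so the team must state the preparation beside every value.

Finally, this expectation rests on one laboratory's work in HEK293-derived cells, and others have had mixed results. Extending it to the dog receptor is an extrapolation, and it is no rule for all GPCRs. Use it to choose your doses, then measure the shift yourself.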